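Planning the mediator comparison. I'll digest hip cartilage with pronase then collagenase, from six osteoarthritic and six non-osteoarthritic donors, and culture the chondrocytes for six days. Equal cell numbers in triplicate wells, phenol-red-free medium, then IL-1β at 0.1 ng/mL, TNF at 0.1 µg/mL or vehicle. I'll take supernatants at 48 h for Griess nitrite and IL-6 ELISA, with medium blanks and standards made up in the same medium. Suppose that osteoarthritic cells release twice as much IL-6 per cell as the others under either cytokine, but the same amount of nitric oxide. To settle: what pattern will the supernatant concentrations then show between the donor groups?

Supernatant concentration reflects release per cell multiplied by cell number and divided by volume. Cell numbers and volumes are matched, and both IL-6 and nitrite accumulate well enough over 48 h to track cumulative output.

Unequal growth or death after plating could distort this, but hiding a twofold IL-6 difference would require one group to average half as many cells as the other. Adult chondrocytes divide slowly, and these cytokine doses should kill few of them in two days, so that is unlikely. Griess detects only the nitrite share of the nitric oxide products, but that share should be alike in the same medium. I will dilute the ELISA samples into the standard range and average the triplicates, giving six values per group.

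Under either IL-1β or TNF, osteoarthritic supernatants should contain about twice as much IL-6 as non-osteoarthritic ones, while nitrite should be about equal, with donor scatter around both comparisons. The two cytokines need not give the same absolute concentrations.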